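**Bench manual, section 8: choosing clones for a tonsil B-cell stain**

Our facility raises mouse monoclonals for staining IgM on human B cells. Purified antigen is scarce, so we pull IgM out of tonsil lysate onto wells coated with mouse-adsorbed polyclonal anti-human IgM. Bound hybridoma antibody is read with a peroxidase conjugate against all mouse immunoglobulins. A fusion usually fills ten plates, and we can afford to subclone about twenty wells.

1. Do not rank wells by brightness alone. Mouse Ig adsorbents are mostly IgG and probably leave behind antibodies to shared μ-chain epitopes. The coat can then hold any mouse IgM, filling your twenty places with irrelevant clones.
2. Split each supernatant between the usual assay and one developed with protein G-HRP. This matters most, because protein G reports IgG without seeing IgM.
3. Use F(ab')2 capture antibody for that assay, since protein G would bind a whole goat IgG coat.
4. Qualify every antiserum lot, as the problem is only thinly documented. Try unrelated mouse IgM and IgG at culture concentrations, omitting lysate and coat in turn. IgM signal needing only the coat means direct capture. With protein G, that signal should vanish while an established anti-human IgM mouse IgG still reacts.
5. Favor wells that react in both assays and go blank without lysate. Isotype all hits, because protein G may overlook a weak IgG.
6. Assess any wanted IgM clones on directly coated antigen, because the sandwich traps real binders too.
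7. Verify finalists on purified antigen and on cells with and without IgM to exclude co-captured tonsil proteins.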